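Dear student,

Why should a drug that works in broth disappoint in serum?

Targocil halts Staphylococcus aureus in broth by blocking export of a cell wall component. In human serum, that component can keep building up despite a far larger dose. The explanation is unknown, but evidently potency measured in a convenient liquid can overstate what happens in more complex surroundings.

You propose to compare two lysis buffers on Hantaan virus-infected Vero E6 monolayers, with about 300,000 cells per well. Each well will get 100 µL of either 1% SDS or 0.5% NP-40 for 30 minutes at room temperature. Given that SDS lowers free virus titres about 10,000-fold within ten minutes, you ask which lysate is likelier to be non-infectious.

Your figure also comes from a stripped-down setting, where nothing is present to shelter the target. Read SDS for targocil, free virus for the broth culture, and infected cells for the serum culture. You should suspect that the figure promises too much, and could lead you to label infectious lysate safe.

The analogy cannot pick the winner, so you need a particular fact: expect the SDS lysate to remain infectious, and the milder NP-40 to leave no detectable virus. Why is unsettled, and the NP-40 success is the less certain result. Confirm it on your infected cells by removing detergent, culturing for at least 7–9 days with saline-treated and spiked controls, and immunostaining for plaques. Keep both lysates contained until a treatment passes in every replicate and is approved.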